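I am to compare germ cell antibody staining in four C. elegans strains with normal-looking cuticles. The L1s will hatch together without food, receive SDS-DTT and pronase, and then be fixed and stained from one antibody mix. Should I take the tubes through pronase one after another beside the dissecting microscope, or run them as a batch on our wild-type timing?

Age differences would be the usual worry, but hatching without food arrests all four at the same stage.

What bothers me is that batching assumes equally penetrable samples. A reagent held outside reports too little of whatever lies within. Chemists probing the inner face of a membrane transporter meet this when their reagent seems only partly effective until enough detergent lets it in. My antibody must cross the larval covering, so an underdigested strain could look depleted of antigen.

I'll work at the microscope. Strains with no reported cuticle defect can need anything from 7 to 30 minutes of pronase, and nobody knows why. I'll examine 1–2 µL every few minutes and stop each tube with serum-containing L-15 once fragments and single cells start increasing. If one is still intact at 30 minutes, I'll record absent staining as a technical failure.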